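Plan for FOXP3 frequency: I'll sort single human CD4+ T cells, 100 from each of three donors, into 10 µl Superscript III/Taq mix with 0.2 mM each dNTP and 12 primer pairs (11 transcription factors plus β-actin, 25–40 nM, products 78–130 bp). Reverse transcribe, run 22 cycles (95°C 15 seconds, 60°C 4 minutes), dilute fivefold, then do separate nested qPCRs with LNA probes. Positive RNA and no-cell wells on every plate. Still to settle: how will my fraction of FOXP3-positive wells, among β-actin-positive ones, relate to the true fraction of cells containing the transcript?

The shared reaction mix raises the possibility that β-actin consumes reagents before FOXP3 is amplified. Each primer at 25–40 nM in 10 µl supplies about 2 × 10^11 molecules. Roughly a thousand β-actin cDNAs, doubling perfectly for 22 cycles, would yield only about 4 × 10^9 products. Each target also has its own primers, and exhausting all of them would use only about a tenth of the dNTPs. The four-minute step accommodates the dilute primers, while separate nested reactions and probes exclude most primer artefacts. Competition would have to erase FOXP3 almost entirely to change a yes/no call, which is unlikely.

Heating releases the cell's genomic DNA as well, and no-cell wells cannot reveal amplification from it. An assay lying within one exon could therefore score non-expressing cells as positive. The usual design across exon junctions or long introns prevents this, and sorted cells run without reverse transcriptase will confirm it. β-actin has processed pseudogenes, so its cutoff should exclude late signals seen in those wells.

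Lysis and reverse transcription are the remaining places to lose a transcript. The fivefold dilution is harmless, since one cDNA has by then become up to millions of copies. At a rough capture efficiency of 30–50% per molecule, a cell with ten transcripts is detected at least 97% of the time, whereas one with a single transcript is missed at least half the time. β-actin positivity removes empty and failed wells but cannot exclude this loss.

With transcript-specific primers, the measured fraction should track the true fraction, falling somewhat below it because cells with very few copies are missed. Multiplexing should add no important distortion. In unstimulated CD4+ cells, expect a few to roughly ten positive wells per hundred, at which point counting uncertainty is likely to match or exceed the shortfall.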